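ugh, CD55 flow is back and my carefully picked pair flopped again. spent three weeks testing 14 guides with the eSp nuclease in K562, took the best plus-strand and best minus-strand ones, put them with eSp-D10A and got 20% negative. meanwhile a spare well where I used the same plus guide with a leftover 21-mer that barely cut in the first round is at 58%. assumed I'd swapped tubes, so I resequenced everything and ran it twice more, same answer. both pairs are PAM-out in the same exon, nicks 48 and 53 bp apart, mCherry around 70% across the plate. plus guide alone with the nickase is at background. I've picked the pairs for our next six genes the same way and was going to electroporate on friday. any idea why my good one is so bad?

My best bet is that your screen ranked the guides on something the nickase doesn't need. The nuclease has to cut both strands, whereas D10A only uses its HNH domain to nick the strand paired with the guide. eSp is sensitive to 5' extensions, so a 21-mer like yours can barely cut with the nuclease yet work well in a pair. The mechanism isn't settled: the extra base may mainly hinder cutting of the other strand, or your strong plus guide may compensate for it.

That explains why the leftover could work, but your chosen minus guide may also be a mediocre nicker or a poor partner. Paired editing depends on both nicks coexisting, how readily Cas9 leaves the DNA, and how the overhangs are repaired, none of which your screen measured. Delivery looks matched, and both spacings are in the usual working range.

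The other real possibility is that your chosen pair edits well but leaves CD55 detectable, through in-frame deletions that retain the epitope. Amplicon sequencing of the two pools you already have is the quickest way to separate these. Few indels in the 20% pool points to nicking or faithful repair, while plenty of in-frame alleles points to the repair outcome. Also run each minus guide alone with the nickase, since you've only shown that control for the plus guide. If the 21-mer alone is at background, use the 58% pair for CD55.

For the six genes, I wouldn't rely on one pair each. Keep Friday, but make it a small pair screen with eSp-D10A itself. Cross two or three plus guides with two or three minus guides wherever they give PAM-out nicks about 40 to 100 bp apart. Don't drop any on nuclease activity or spacer length alone. Not every weak guide will work in a pair, so give each a strong partner where you can. Carry the 58% pair as your positive control, and rank by protein loss or frameshift frequency around day ten, subtracting a non-targeting control and dividing by the day three mCherry fraction. Repeat the leaders, and skip the nuclease round for future pairs.

If a gene has no good pair, try ordinary or Sniper D10A, or use your best single guide with the eSp nuclease, which is what your screen actually validated.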